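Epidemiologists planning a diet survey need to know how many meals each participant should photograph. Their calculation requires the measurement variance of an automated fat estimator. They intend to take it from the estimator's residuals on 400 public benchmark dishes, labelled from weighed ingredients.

A quick calculation could demand far too many photographs. Fat labels sum weight times fat fraction, so inflated weights enter the residuals. With k of n labels too high by E, variance becomes roughly s² + kE²/n. One 400 g fat error here would raise a variance of 25 g² to 425 g².

Before scoring, check totals for plausibility and ingredients against usual portions, stated sums and photographs. Make only independently supported corrections, recompute nutrients, and exclude irreparable records. Report variance under original and corrected labels, and plan with the corrected value.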